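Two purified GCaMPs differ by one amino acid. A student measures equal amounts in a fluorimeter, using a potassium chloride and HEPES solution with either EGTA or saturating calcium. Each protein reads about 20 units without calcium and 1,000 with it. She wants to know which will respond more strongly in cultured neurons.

Declaring a tie would overlook cytosolic magnesium. Her measurement gives R₀ = S/B, saturated over calcium-free fluorescence. Millimolar Mg²⁺ binds calmodulin and can multiply B by a factor M, sometimes severalfold, leaving S unchanged. Therefore R = S/(MB) = R₀/M.

Since both proteins share R₀, it follows that R₁/R₂ = M₂/M₁. One mutation can greatly change M, which she never measured. Before discarding either, she should repeat both readings with 1 mM free Mg²⁺ and rank by R. Few sensors have been characterized this way, so she should verify the order in neurons.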